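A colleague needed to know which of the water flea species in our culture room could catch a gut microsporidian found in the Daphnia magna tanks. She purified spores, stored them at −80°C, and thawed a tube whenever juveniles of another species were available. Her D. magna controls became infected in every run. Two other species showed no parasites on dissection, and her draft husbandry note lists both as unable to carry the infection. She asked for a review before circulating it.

A negative exposure reflects the condition of the spores as well as the host. Microsporidian spores stored at −80°C can lose the ability to infect a marginal host while still infecting a permissive one. The D. magna controls therefore cannot clear the other two species. Evidence for this loss is slight and comes from nematodes, so it may not apply to water fleas, but the note depends entirely on negatives. I recommend repeating them as follows.

1. Keep the parasite in live D. magna, and arrange for juveniles of each species to be ready on purification day.
2. Purify the spores, filter out host material, count them, and expose the animals that same day. Never freeze this inoculum. A short wait on ice is reasonable, but no safe storage period is established.
3. Give every species an equal dose from that preparation, with D. magna and spore-free controls. Include at least two clones per species and a higher dose.
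4. Run about three rounds, each from a new purification. If species must be staggered, purify again and repeat the controls for each group.
5. Look for developing stages and spores when infection is normally clear in D. magna, and recheck negatives later.
6. Record spore age, storage history, and the numbers infected and examined.

Any positives from the frozen tubes stand. A species infected only by fresh spores should be listed as weakly susceptible. For one that stays clear, write "no infection detected" and give the conditions. With none infected among n animals, the 95% upper bound is about 3/n for that inoculum.

If she wants to use frozen tubes in future, she should test one preparation fresh and after the intended storage time, with identical doses and clones. That test should include the least susceptible host that fresh spores infect, which then becomes her sensitivity control.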